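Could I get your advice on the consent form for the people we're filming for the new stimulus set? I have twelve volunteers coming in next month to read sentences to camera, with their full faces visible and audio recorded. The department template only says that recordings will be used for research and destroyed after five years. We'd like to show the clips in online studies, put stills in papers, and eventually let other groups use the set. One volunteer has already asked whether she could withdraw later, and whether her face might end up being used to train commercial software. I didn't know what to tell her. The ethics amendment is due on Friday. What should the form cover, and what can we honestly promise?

Write a dedicated consent and release form, because the template covers neither publication nor sharing, and commits you to destroying the set. State that faces and voices are identifiable, then give separate opt-ins for lab studies, online studies, stills in papers, talks and sharing with other groups, including abroad. Add the retention period, storage arrangements, payment and a lasting contact.

Tell your volunteer that she can withdraw completely until a stated release date. After that, you can delete your copies, stop distributing her clips and ask recipients to delete theirs, but you cannot recall published stills or copies captured online.

On commercial training, you can promise not to permit it, but you cannot guarantee it will never happen. Share only on request, under a signed agreement banning commercial use, redistribution and identification, and say whether academic model training is allowed. Open access licences often permit commercial reuse of figures, so use stills only from people who accept that.

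Contact your data protection officer today about the legal basis and any standard release wording. For Friday, submit the form, information sheet and draft sharing agreement together, including permission for any face or voice editing you foresee. Send volunteers the approved form before filming, and line up two spares in case some decline sharing.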